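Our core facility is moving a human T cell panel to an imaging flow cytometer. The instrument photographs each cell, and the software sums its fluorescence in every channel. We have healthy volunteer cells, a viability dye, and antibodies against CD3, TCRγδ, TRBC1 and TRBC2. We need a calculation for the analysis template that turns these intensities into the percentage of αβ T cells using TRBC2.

Each intensity arises from bound antibody plus background, and a cell scores positive only when that sum crosses a threshold. A weakly stained TRBC2+ cell can therefore look negative to a camera, just as it can to a conventional detector.

1. Among live, single CD3+TCRγδ− cells, let p be the true TRBC2 fraction. Healthy cells almost always carry exactly one of the chains, so the TRBC1 fraction is about 1 − p.
2. Let s be the share of TRBC2+ cells detected. Direct counting returns **sp**. The value of s depends on clone and donor, and under indirect staining it can be much lower for SAM.2 than for JX1.1. A fluorescence-minus-one control measures background and cannot supply s.
3. Normalizing to single positives returns **sp / (1 − p + sp)**, which stays below p whenever cells are missed. If p were 0.6 and s were two-thirds, direct counting would give 40% and normalization 50%, against a true 60%.
4. The missed fraction, **(1 − s)p**, becomes visible as double negatives when TRBC1 is also stained. Therefore, co-stain with directly conjugated JOVI.1. Confirm that the other antibodies do not weaken it and that any secondary binds only its intended primary.
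5. Validate on several healthy donors. Look for two distinct clusters, roughly 1–2% double positives, at most about 3% double negatives, and TRBC2+ and TRBC1-negative percentages within a few points. Clone performance varies between laboratories, so do this on your own instrument.
6. Once the stain passes, s is near 1. Report **100 × TRBC2+ cells / all αβ T cells**.
7. If no stain passes, **100 × TRBC1-negative αβ cells / all αβ T cells** avoids s. Require two clean peaks, cut at the valley, and label the value inferred.

Step 7 holds only for healthy, resting cells. Activated or malignant cells can lose surface receptor, and patient samples can show false TRBC1-dim subsets without malignancy, so use validated dual staining for these.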